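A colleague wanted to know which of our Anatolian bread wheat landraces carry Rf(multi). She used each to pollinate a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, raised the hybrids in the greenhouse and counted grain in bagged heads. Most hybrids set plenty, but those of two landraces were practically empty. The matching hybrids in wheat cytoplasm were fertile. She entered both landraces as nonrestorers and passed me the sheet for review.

Those entries may label two functional restorers as nonrestorers. A wheat can give an almost sterile F1 in this cytoplasm and then restore normally in the first backcross, still with just one copy of 1BS. Her fertile controls show that the cytoplasm is involved, but they cannot place the fault on that arm.

I advised marking both entries provisional and pollinating the F1s with the 1RS.1BL maintainer. She should use markers to pick out the 1B + 1RS.1BL offspring, about half of the total, then bag their heads and count seeds per spikelet on each plant. The sterile tester, wheat-cytoplasm controls and a known single-dose restorer belong on the same bench.

The likeliest result is about 2 seeds per spikelet, level with the single-dose control, which means the allele works. Continued sterility would need confirming in further backcrosses and with a second tester. Selfing is no substitute, because pollen lacking the restorer competes poorly and distorts the ratio.

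This recovery is unexplained and known from few accessions, so each landrace needs its own retest.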